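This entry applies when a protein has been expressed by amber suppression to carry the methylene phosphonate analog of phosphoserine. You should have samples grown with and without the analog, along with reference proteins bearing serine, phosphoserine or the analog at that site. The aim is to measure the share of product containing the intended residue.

1. Load samples and references on an 8% Phos-tag gel. Expect the analog to run highest, despite its pKa, but check the references because evidence across proteins is thin.
2. Start with 25 mA for 100–120 minutes, shortening the run if the band smears. Runs that resolve phosphoserine from serine can blur the analog and understate incorporation.
3. Leave those two forms merged, since both count as lacking analog.
4. Transfer the whole resolving gel to retain the high band.
5. Report upper / (upper + lower), counting as upper only the analog-dependent band matching its reference.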